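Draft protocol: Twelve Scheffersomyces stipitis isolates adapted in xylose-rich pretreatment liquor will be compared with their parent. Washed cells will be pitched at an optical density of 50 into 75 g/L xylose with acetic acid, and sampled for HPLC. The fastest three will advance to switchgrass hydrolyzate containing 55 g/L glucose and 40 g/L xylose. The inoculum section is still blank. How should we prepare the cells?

Comments: The blank section decides whether the assay includes a demand that the real process makes. A difference that emerges only under demand tends to vanish from an easier test. Cardiologists meet this when heart tissue gives normal voltages at slow pacing, yet loses voltage and conducts poorly when driven fast.

Your demand comes when glucose runs out and cells must induce xylose metabolism in acid. Growing them on xylose, tempting as it is, would amount to slow pacing. Isolates that switch well could trail the parent and be dropped, and adaptation in xylose-rich liquor doesn't exclude such isolates.

Preculture sugar can reverse the ranking, possibly because some lines improve their switching and others their induced rate. The evidence covers few isolates, so measure both.

1. Split every strain, including the parent, between defined media with 50 g/L glucose or xylose.
2. Harvest at a matched stage with sugar remaining, wash without sugar, and pitch promptly.
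3. Test at 0, 5, 10 and 15 g/L acetic acid, matching pH and aeration.
4. Calculate specific uptake with the lag included.
5. Rank the precultures separately, and favor the glucose-grown leaders for your hydrolyzate trial.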